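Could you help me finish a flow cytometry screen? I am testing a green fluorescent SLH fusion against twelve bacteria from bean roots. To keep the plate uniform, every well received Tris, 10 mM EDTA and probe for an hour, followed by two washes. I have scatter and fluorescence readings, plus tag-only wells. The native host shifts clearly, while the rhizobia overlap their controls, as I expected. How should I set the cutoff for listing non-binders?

No cutoff can establish non-binders from this plate. EDTA releases lipopolysaccharide and disturbs S-layers, and a cell stripped of its ligand can read just like one that never had it. Treat all the unshifted strains as unresolved and run a second plate.

1. Give each culture wells with and without EDTA, keeping everything else equal. Above all, keep the rhizobia in, because an SLH domain can bind Gram-negatives that lack its usual ligand.
2. In both buffers, include the tag alone and a binding-site mutant that you have shown fails to label the host.
3. Set thresholds against each strain's controls in the matching buffer. Check positives under a microscope, since fluorescent debris can enter a scatter gate.
4. Build your binding list from the untreated wells. A shift that vanishes in EDTA still counts, while one that grows suggests masked or occupied sites. Report no detectable binding only when both conditions are negative.

The evidence for such losses is limited to qualitative imaging, so let your paired wells show whether your strains are affected.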